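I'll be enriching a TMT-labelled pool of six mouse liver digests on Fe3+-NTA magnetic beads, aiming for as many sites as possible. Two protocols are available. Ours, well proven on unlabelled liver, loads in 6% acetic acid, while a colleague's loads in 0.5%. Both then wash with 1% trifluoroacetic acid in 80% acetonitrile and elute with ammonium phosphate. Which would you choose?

Most people would fear contamination by ordinary peptides with weaker acid, but both protocols follow binding with the same stringent wash to remove those.

What concerns me is that your evidence comes from a different form of the molecule. An attachment and a second change can each seem harmless, yet matter in combination. In yeast, one mutant protein relieves defects in finishing mitosis, but reportedly aggravates them once tagged, by an unknown mechanism. For you, the combination is TMT and stronger acid, and it could cost you sites while the eluate still looks pure.

I'd choose your colleague's protocol. With human digests on silica Fe3+-NTA tips, TMT-labelled phosphopeptides tend to escape in 6% acetic acid, and loading in 0.5%, near pH 3, recovers more. Your beads need their own check. Divide a labelled pilot between the buffers, and compare phosphopeptide counts, specificity and precursor areas of shared peptides. Then desalt the unbound material and washes and re-enrich them in 0.5%, to estimate how much each protocol leaves behind.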